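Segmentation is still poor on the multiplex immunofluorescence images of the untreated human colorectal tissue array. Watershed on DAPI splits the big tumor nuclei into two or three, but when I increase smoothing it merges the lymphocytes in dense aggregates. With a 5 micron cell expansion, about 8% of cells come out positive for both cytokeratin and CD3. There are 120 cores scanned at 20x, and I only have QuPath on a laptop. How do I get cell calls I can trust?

Switch to StarDist in QuPath, which handles mixed nuclear sizes much better and runs on a laptop. Your double positives are probably mostly expansion spillover.

1. Install the extension and run dsb2018_heavy_augment.pb on DAPI, starting at 0.5 microns per pixel, threshold 0.5 and percentile normalization of 1 to 99. If large nuclei still split, try 0.7 microns.
2. Reduce expansion to 1 to 2 microns.
3. Train an object classifier across several cores using nuclear CD3 and cytoplasmic cytokeratin measurements. Label intraepithelial T cells as T cells, so you keep them.
4. Compare against hand counts in ten varied regions, aiming for agreement within about 10%, then batch the array.

If double positives persist, check for bleed-through and autofluorescence. For inseparable aggregates, try InstanSeg or report CD3-positive area.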